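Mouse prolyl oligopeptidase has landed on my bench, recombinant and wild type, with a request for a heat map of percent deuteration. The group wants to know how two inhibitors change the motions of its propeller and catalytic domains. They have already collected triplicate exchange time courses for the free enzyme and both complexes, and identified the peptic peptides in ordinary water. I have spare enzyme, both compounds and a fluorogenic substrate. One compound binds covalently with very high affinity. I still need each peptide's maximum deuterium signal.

Those maxima require hours in denaturant, and I should think about what a live protease does in that time. Even 6 M guanidine may leave it able to cleave itself. Its usual size limit on substrates won't save it, perhaps because unfolded chains can reach the active sites of molecules that are still working. Stretches containing proline, and secondarily alanine, could disappear, leaving holes in my heat map that no downstream optimization would fill.

The essential thing is to inhibit before unfolding. However, the covalent compound may make the catalytic peptide invisible at its normal mass, so I also need an untreated partner.

1. I'll incubate folded enzyme with a 13-fold molar excess of the covalent inhibitor for 30 minutes at 25 °C. That dose is provisional, so I'll confirm inhibition with the fluorogenic substrate.
2. I'll handle a second portion identically, substituting plain solvent.
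3. I'll bring each to 6 M deuterated guanidine in deuterated buffer with reductant, reproducing the labeling deuterium fraction, and wait about three hours at 25 °C.
4. I'll run both like the time courses, quenching at pH 2.5 with 2 M guanidine and 20 mM DTT.
5. I'll plot 100 × (m − m0)/(mFD − m0), where the centroids are m for the time point, m0 for ordinary water and mFD for full deuteration. Susceptible peptides take mFD from the inhibited portion. The catalytic peptide takes it from the partner, assuming it survives.

There is little evidence on how severe this gets, so my own pair must tell me. Peptides present in both should have the same centroid. If those carrying target residues fade relative to the water reference only without inhibitor, I'll attribute that to self-cleavage. If they fade in both, I'll investigate residual activity, aggregation or changed pepsin digestion. An undeuterated mock preparation and a nonspecific search could locate the cuts. Peptides left without a maximum will go in a separate comparison, marked as uncorrected.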